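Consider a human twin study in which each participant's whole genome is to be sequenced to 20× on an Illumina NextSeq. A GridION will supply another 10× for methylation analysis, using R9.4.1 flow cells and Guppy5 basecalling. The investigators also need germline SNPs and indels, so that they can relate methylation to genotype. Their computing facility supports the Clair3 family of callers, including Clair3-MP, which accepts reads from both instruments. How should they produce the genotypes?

A callset made hastily from all the reads can be expected to have nearly double the error of one made by Clair3 from the Illumina reads alone. Error here means 1 − F1, where F1 is the harmonic mean of precision and recall. With 30× Illumina, the gap widens to roughly threefold. Clair3-MP was trained on these coverage mixes, so choosing a suitably trained model is no protection.

The shallow long reads probably introduce weak candidates and conflicting indel alleles in repeats. The pipelines also differ in workflow and model, however, so the loss is attributed to the joint pipeline as a whole.

The investigators should begin with Illumina-only Clair3, which avoids the entire overall loss. Because findings vary from one laboratory to another, they should confirm the choice as follows.

1. Obtain a sample with established true genotypes that was excluded from model training and sequenced with the study's chemistry.
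2. Extract one chromosome and downsample it to 20× Illumina and 10× Nanopore.
3. Call each read set with the best available caller for that platform, and then call the two jointly.
4. Score SNPs and indels separately, both overall and within the regions to be studied.
5. Compute (1 − joint F1)/(1 − best single-platform F1) for each category. Values above one count against joint calling, and values near one call for another subsample.

Depth changes the answer. With Nanopore coverage raised to match the 20× of Illumina, the joint pipeline beats Illumina-only Clair3 overall, although its indels remain worse genome-wide. It also wins when Illumina coverage is only about 10×.

For the design as it stands, the twins should be genotyped from the NextSeq reads, with joint calling adopted only if the ratio falls below one for the variants and regions required.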